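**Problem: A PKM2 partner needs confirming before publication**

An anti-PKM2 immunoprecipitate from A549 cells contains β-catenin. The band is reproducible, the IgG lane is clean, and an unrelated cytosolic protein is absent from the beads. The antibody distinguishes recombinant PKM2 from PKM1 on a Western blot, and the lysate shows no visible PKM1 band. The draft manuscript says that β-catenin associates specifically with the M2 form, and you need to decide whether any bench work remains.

**Cause for concern:** The usual confirmation is another blot for bait and partner against IgG, which cannot reveal whether the antibody also collects PKM1. Selectivity for denatured protein may fail in native lysate, and precipitation can concentrate PKM1 that was invisible in the input.

**Action:** Perform matched pulldowns from parental cells and a PKM2-specific knockout that retains PKM1. Probe every input, IgG and IP sample for β-catenin, PKM2 and PKM1. Use a selective PKM1 antibody on a duplicate membrane, since the isoforms migrate together.

**Interpretation:** When PKM1 and β-catenin are present in the knockout input but absent from its IP, β-catenin recovery depends on PKM2. When both exceed IgG in that IP, the antibody cross-reacts. Describe the isoform as unresolved and try another antibody validated by knockout IP. A β-catenin pulldown blotted for each isoform adds a further check.

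**Limits:** PKM2 loss can raise PKM1 and exaggerate cross-capture, so compare the inputs. Evidence on how often antibodies behave this way is thin, so test your own.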